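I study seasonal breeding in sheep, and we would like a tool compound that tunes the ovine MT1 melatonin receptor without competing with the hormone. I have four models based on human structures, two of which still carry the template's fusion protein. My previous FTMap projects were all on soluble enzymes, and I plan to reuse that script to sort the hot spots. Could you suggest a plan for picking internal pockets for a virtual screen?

The standard way to sort FTMap output, and probably your script's, is to call a hot spot druggable at 16 or more probe clusters. In GPCRs, expect that rule to lose roughly two in five true allosteric sites, even away from the membrane. Some bind potent compounds with a main hot spot of just 7 to 13 clusters. The clusters are limited in number, so the hormone pocket and lipid sites probably draw off many, and what remains may be divided among neighboring spots.

Have the script compare pockets within each model instead.

First, cut away the fusion protein and anything else outside the seven-helix domain, and fill in incomplete side chains, which otherwise leave false cavities. Submit all four models to FTSite as well as FTMap. FTSite merges nearby hot spots and scores contacts with the protein, so each program can catch what the other misses.

Then make the decision that matters most: accept a pocket if either program places it in the top three. In FTMap's numbering, that means 0 to 2. If a pocket falls short, total the counts of hot spots lying within about 5 Å of one another in that cavity, and accept it if the total reaches the top three. Only scattered examples back this step, so inspect those pockets yourself.

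Pool the accepted pockets from all models, because a change of conformation can double a count. Screen higher counts first, but do not code in a smaller cutoff, since none is validated. Superimpose the templates' ligands and lipids so that you can recognize the melatonin site and lipid sites.

Test the revised script on related receptors solved with modulators. Remove each modulator, look for a hot spot within 5 Å of its position, and allow more ranks if known sites are missed.

Passing does not promise a potent binder, and nobody has measured how many false leads pass. Your modulator-free models may also hide pockets, and an empty lipid-facing surface excludes nothing, as neither program is parameterized for it.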